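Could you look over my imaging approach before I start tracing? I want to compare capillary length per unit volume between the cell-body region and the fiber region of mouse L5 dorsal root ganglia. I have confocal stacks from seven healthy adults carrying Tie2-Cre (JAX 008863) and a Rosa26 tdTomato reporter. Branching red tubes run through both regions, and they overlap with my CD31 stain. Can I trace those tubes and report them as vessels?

Yes, trace the red tubes and report them as vessels, just as you propose.

An endothelial reporter becomes misleading in this tissue when the driver is constitutive Cdh5-Cre (JAX 033055). That strain spares sympathetic stellate neurons but permanently marks almost every neuron in the dorsal root and nodose ganglia, probably because Cre is made for a short time in the embryo. Fluorescent axons could then pass for capillaries. Your mice carry Tie2-Cre, which leaves dorsal root ganglion neurons unlabeled, so you need neither a neuronal correction nor another cross.

Outline the two regions in each stack and measure their volumes. Segment the tubes with the same settings throughout, dropping isolated red cells as you normally would, since Tie2-Cre also labels blood lineages such as macrophages. Reduce the network to centerlines using the correct voxel dimensions, and apply one diameter cutoff to select capillaries. Divide their summed length by the volume of each region. Finally, compare the regions with a paired analysis in which each mouse contributes one pair of values.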